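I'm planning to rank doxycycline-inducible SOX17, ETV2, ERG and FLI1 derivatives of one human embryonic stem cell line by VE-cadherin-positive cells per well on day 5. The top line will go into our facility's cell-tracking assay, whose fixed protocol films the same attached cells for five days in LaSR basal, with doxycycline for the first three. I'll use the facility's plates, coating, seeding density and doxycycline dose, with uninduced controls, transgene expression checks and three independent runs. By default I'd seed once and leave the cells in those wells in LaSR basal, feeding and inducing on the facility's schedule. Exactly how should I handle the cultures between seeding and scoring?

My score is the number of VE-cadherin-positive cells left in a well on day 5. That combines conversion, proliferation, survival and attachment, so a low count could mean a weak factor or a good factor whose cells were lost. A high count could partly reflect growth.

I might rescue a weak line by replating partway through, or by adding VEGF, FGF2 or an endothelial medium. These factors need not have the same requirements, so such changes could well reorder them. That would matter if I were asking which has the greatest endothelial potential. But the winner has to perform in a fixed assay that follows the same attached cells in LaSR basal. A line that needs dissociation or supplements won't get them there, and providing them now could make me choose the wrong one. Likewise, crowding, detachment or loss of identity after doxycycline withdrawal would recur during filming, so they belong in the score.

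Could the count mislead me within those conditions? Spontaneous differentiation or leaky expression could give positive cells without induction, but the uninduced wells will show that, along with background staining. A silenced construct could look like an ineffective factor, which the expression checks will distinguish. An unlucky seeding is unlikely to determine the order across three independent runs. ETS factors can also switch on VE-cadherin directly without establishing a complete endothelial identity, but I'm ranking these particular lines by positive-cell yield and making no claim about maturity.

I see little risk of choosing the wrong line with the default, and more in departing from it. I'll seed once at the facility's density on its plates and coating, keep the cells in those wells in LaSR basal, and feed on its schedule, with doxycycline for the first three days and none for the last two. Then I'll score on day 5, with no intervening passage or added factors.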